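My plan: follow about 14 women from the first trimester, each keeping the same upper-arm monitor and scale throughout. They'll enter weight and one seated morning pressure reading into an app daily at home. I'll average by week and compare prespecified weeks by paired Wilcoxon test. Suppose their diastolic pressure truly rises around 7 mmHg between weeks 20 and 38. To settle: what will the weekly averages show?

I start with what a woman's arteries experience. Early in pregnancy they relax, and diastolic pressure falls to a low around mid-pregnancy before climbing towards term. On any given morning she gets up, moves about, sits down and fits the cuff. Her pressure is still settling for a few minutes, but the vascular change I care about develops over months and is fully present when the cuff inflates. Sitting also largely avoids the compression of the vena cava that lying flat would cause late in pregnancy.

I wonder whether unsupervised home readings could be systematically off. They could easily differ from clinic values by several mmHg, but each woman keeps her own monitor, so a steady offset cancels in her paired difference. The same holds for her scale. To erase the rise, the error would have to drift downwards by about 7 mmHg across most of the group. Changes in routine or cuff fit seem unlikely to do that, and occasional typing errors should mainly add scatter.

I also ask whether she is still pregnant at week 38. A few women may have delivered, and their postpartum readings must be excluded. That could leave perhaps 11 or 12 pairs and slightly trim the rise if those with higher pressures deliver earlier, but it should not remove it. With daily scatter of roughly 5 mmHg, a weekly mean is good to about 2 mmHg. Allowing for real differences between women, I roughly estimate a standard error of 1.5 mmHg for the group's change.

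I therefore expect the weekly averages to show the rise: a shallow mid-pregnancy low, followed by a climb to about 7 mmHg above week 20 by week 38, alongside steady weight gain. Most women should show an increase, and the paired Wilcoxon test will probably detect it.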